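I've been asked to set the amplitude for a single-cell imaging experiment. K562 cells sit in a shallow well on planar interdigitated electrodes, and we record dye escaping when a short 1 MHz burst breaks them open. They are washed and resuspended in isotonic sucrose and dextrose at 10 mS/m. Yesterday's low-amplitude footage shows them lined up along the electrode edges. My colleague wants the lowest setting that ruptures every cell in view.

The natural first move is to leave the liquid still and raise the voltage while watching, and I think that is right here.

I would distrust it in saline. At about 1 MHz, a conductive medium produces negative dielectrophoresis, which pushes cells onto the weak-field electrode centres and lets them survive. In that case I would need continuous flow and a comparison of inlet and outlet at each speed.

Our medium, however, is only 10 mS/m, far less conductive than cytoplasm. At this frequency the cells are attracted toward strong fields, which agrees with their lining up on the edges. They already sit where the field acts hardest, so I have no reason to add a pump.

I'll fix the burst length, load fresh cells for each amplitude, and count how many rupture. I'll step upward until all do, keeping an eye on temperature, and repeat that setting on fresh loads. Then I'll give my colleague the voltage along with the burst length, electrode spacing and buffer conductivity.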